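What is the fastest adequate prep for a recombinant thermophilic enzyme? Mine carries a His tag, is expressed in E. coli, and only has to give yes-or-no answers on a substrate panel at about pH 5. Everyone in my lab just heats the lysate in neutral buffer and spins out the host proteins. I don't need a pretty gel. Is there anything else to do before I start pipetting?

For an acidic assay, I would use a small metal-affinity prep with no heat step. An enzyme can come through neutral heating in solution and still largely precipitate when the pH drops, turning some of your yes answers into noes. Subtle heat damage or aggregation with leftover host material might be responsible, but neither is proven.

Work out your needs as mg = µM × mL × kDa / 1000. Pass clarified lysate over a little cobalt or nickel resin and wash it with neutral buffer. Elute in a small volume of 10 mM phosphate, 50 mM NaCl and 25 mM EDTA at pH 7.4. If your enzyme needs a chelatable metal, use about 240 mM imidazole instead and desalt. Leave acidification until you put the reactions together, and check their pH because the eluate also buffers.

Before running the panel, give one aliquot the assay's exact pH, concentration, temperature and duration. Spin it, see which fraction holds your band, and verify that a known substrate reacts.

The case against heating is only qualitative and concerns one enzyme. If your lab's shortcut passes the same test, you can use it.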